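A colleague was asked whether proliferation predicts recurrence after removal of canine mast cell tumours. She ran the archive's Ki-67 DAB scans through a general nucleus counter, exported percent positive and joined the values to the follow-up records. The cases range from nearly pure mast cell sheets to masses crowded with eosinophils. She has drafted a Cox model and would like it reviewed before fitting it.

A hazard ratio fitted now could mistake inflammation for proliferation. Granulocytes often stain faintly and nonspecifically, and her counter accepts them as positive. Because most mast cell tumours proliferate slowly, this can easily outweigh dilution by unstained leukocytes. Dividing by area would retain the false counts.

She should rebuild the predictor first. Within each tumour outline, she should measure mean DAB in the nuclear centres and grade it, starting with strong below 70 on a scale from 0 (darkest) to 255. The crucial step is adjusting that limit on inflamed slides until recognisable granulocytes fall outside it while clearly labelled tumour nuclei remain. The predictor is then strong nuclei divided by tumour area in mm².

She should fit the model with and without tumours whose inflammatory cells exceed 10% of tumour cells, flagging those scores as unreliable. Percent positive and all class counts should be retained, since paler cycling cells are omitted. Any association with outcome is exploratory, manual hotspot cutoffs will not transfer, and confirming tumour specificity requires KIT/Ki-67 double labelling.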